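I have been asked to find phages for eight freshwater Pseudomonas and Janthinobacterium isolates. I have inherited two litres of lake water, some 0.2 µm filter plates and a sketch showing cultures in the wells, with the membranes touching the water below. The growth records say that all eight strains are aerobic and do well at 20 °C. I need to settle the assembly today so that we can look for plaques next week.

Phages reach the wells without any evaporative pull, but the water underneath does not reliably replace liquid that the wells lose. My instinct to give these aerobes a loose lid could therefore cost me broth titre and all recovery from agar. I will press adhesive PCR film onto every rim, with no vents and no pressure on the membranes. Aerobes can still support enrichment that way. Breathable film is unvalidated and would permit both evaporation and drainage.

With the underdrain off, I will seed each strain in broth and 0.5% agar containing 1 mM CaCl2, near 10^5 CFU/mL or heavier for slow growers. Once sealed, the plate goes on the water in a lidded, Parafilm-wrapped tray for 68 hours at 20 °C and 100 rpm. Then I will filter and assay.

The evidence on covers is narrow, so I will first try a known phage at 10^6 PFU/mL in the reservoir. Well titre divided by reservoir titre should approach one without its host and greatly exceed one with it. Shrunken wells would send me back to the seal.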